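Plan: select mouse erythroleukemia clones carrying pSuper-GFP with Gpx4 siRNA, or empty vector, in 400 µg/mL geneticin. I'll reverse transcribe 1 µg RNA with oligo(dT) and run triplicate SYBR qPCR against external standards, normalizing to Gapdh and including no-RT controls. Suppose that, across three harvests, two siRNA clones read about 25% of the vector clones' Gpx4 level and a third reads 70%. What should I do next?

Let's follow the Gpx4 message from the cell to the ratio. The siRNA directs its cleavage, and the fragments are mostly degraded. Oligo(dT) could copy a surviving polyadenylated fragment, but that would make us underestimate knockdown. The no-RT controls cover genomic DNA, and the standards account for amplification efficiency, so the numerator should be sound.

Then we divide by Gapdh, and we should ask whether transfection or selection moved it. To turn no knockdown into a reading of 25%, Gapdh would have to rise fourfold in both siRNA clones relative to vector clones that received the same backbone, GFP and drug. Acute transfection stress is long over, and modest clonal variation cannot explain that much. Since we loaded equal RNA, such a rise would also appear as Gapdh crossing threshold about two cycles earlier in data we already have. A shift of roughly 1.4-fold could explain the 70% clone, so that one is less convincing.

The remaining message then becomes protein, a step our assay does not see. Gpx4 needs selenocysteine inserted at a UGA codon, and geneticin can promote misreading there, yielding inactive protein. With both groups under the same selection, this is unlikely to create our RNA difference, but it could affect later enzyme measurements. Selenium supply also influences how much enzyme each message yields.

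We should therefore take the two 25% clones forward as having about 75% mRNA knockdown, and confirm the loss by Gpx4 immunoblot and, ideally, activity against phospholipid hydroperoxide. We freeze early stocks, then grow those clones and the vector controls in the same serum, without geneticin for several days before the assays, checking that knockdown persists. The 70% clone probably expresses the hairpin weakly and can be kept as a possible intermediate. Any resulting phenotype can then be tied to Gpx4 with an siRNA-resistant rescue or a second hairpin.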